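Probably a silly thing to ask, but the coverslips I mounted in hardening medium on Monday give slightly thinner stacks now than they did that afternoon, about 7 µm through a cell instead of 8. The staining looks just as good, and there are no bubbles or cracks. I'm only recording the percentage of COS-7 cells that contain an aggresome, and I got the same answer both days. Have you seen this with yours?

That's a normal effect of hardening mountants, and it isn't a problem for your measurement. They lose water and shrink as they cure over the first few days, which flattens the cells a little. The refractive index also rises, which can shift the apparent depth, so going from 8 to 7 µm is unremarkable.

Whether a cell contains an aggresome doesn't depend on that micron, and your matching counts bear this out. Carry on, and store the slides flat and dark at the temperature the manufacturer recommends. If you ever want aggresome volumes or cell heights, use a non-hardening medium with a spacer and seal the edges.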